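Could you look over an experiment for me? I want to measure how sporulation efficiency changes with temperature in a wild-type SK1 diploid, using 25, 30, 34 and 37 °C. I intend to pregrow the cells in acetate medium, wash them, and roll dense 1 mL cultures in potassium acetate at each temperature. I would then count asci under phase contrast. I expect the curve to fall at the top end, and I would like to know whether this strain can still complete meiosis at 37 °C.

The change that matters most is to sporulate on acetate plates at all four temperatures. With your liquid procedure, expect fewer than a tenth of SK1 cells to sporulate at 37 °C, although three quarters or more will do so on plates. You could end up reporting that meiosis barely works at a temperature where most cells can complete it. Plates do better throughout your range, but the gap is widest at the top, so the shape of your curve is affected too.

The culture format is probably responsible. However, pregrowth and handling also differ between the procedures, so adopt all of the following, including the YPD step.

1. Prepare three plates for each temperature, containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
2. Grow the diploid overnight at 30 °C in 5 mL YPD. One culture supplies three plates, so start four.
3. Spin each culture at 2000 rpm for two minutes and resuspend the pellet in 450 µL sterile water.
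4. Spread 150 µL on each plate and incubate for ten days at its assigned temperature.
5. Within the following three days, scrape a quarter of each lawn into 1 mL water and score it.
6. Make two counts of at least 200 cells each. Calculate efficiency as asci divided by the sum of asci and unsporulated cells.

That figure includes asci with only one or two spores, which can be common, so keep a separate tally of those with four. Heat also reduces spore viability in some strains. Dissect about 24 tetrads per temperature to measure it, bearing in mind that the result leaves out incomplete asci.

Keep 37 °C in the design, and build the entire curve from plates so that a change of method cannot pass for an effect of temperature.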